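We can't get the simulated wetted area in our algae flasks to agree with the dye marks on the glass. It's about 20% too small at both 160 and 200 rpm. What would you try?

I'd first check that you're comparing the same area. Dye marks record everywhere the liquid has been, whereas a simulation snapshot shows only where the bulk liquid is at that instant. A similar shortfall at both speeds fits that kind of mismatch.

Once the flow has settled, take the maximum liquid fraction on each wall face over a full revolution, and sum the faces that exceed 0.5. Treat the base the same way in both measurements. Then compare the simulated crest height with the top of the dye line. If those agree, the flow is probably fine.

If the dye is still higher, suspect a surge at start-up or stopping. Repeat with a gentle ramp, or add the dye once the shaker is at speed, and film it against a scale taped to the flask.

If the video also shows a higher crest, check the flask's inner dimensions, the fill volume and the orbit diameter. Make sure the model's rounded base joins the cone tangentially, because even a slight kink there can hold the crest down, often with a shoulder in the trailing edge at that height. Then refine the wall mesh and try a contact angle of about 20°, since the usual 90° default is wrong for clean glass. Run the dye test in your actual medium, as algal products can change wetting.

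Any remaining gap is probably the thin film left behind the wave, which ordinary meshes miss. For gas transfer, estimate that film separately from the swept area.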